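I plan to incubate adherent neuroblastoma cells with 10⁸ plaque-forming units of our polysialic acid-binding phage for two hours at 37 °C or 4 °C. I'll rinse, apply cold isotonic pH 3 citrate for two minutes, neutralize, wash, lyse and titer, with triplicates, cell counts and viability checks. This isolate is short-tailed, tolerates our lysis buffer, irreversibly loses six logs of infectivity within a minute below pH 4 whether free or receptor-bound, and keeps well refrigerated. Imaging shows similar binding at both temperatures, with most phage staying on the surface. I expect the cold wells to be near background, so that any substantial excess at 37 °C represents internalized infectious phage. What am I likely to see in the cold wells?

For the cold wells to be near background, little phage must enter at 4 °C, and the acid must inactivate nearly everything left outside. Imaging shows plenty of surface phage at both temperatures, so I can't count on rinsing to clear it.

Would the acid need to detach that phage? If it merely loosened binding, particles held by several polysialic acid contacts could stay put and plaque after lysis. But this isolate loses infectivity even when receptor-bound, and the loss is irreversible, so neutralizing won't revive it. Even if all 10⁸ PFU stayed on the cells, a six-log drop would leave about 100 per well. If 1–10% stayed, I would get roughly one to ten, and I may plate only part of the lysate.

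Do my wells reach the conditions for that kill? Rinsing removes most of the medium, so leftover liquid is unlikely to push a pH 3 citrate buffer above 4, and protons can reach any open crevice a phage can. Chilling could slow inactivation, which is my least certain link. Still, I have a full pH unit and twice the time in hand, and both sets get the same cold acid on similar surface loads. Any shortfall would therefore raise both counts, and the cold wells already measure it.

Could phage get inside in the cold? Endocytosis is essentially arrested at 4 °C, and a short-tailed phage has no evident way to cross a mammalian membrane intact by itself. Surface particles are inactivated before lysis, so later warming won't rescue them.

The cold wells could also be low for a misleading reason, but similar binding rules out poor attachment, refrigerated stability rules out cold damage, and the lysis buffer is tolerated. My counts and viability checks cover lost or leaky cells.

I expect few or no plaques from the cold wells, corresponding to no more than about 100 PFU per well. A substantial excess at 37 °C can be read as internalized infectious phage, and I'll run the assay as planned.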